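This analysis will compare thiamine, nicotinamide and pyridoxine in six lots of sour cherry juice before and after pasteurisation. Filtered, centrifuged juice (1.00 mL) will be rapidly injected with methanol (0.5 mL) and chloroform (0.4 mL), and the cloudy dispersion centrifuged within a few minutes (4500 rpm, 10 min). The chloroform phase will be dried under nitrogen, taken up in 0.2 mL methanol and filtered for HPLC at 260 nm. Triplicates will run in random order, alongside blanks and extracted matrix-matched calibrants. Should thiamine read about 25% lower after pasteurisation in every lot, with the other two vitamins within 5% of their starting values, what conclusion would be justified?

The cloudiness after injection is the informative detail, because it shows that the methanol has dispersed the chloroform into very fine droplets. The wait before centrifugation is not fixed exactly, which would matter if the vitamins were still crossing into those droplets. However, a small molecule diffuses a few tens of micrometres in roughly a second, and the contact area is very large. Partitioning should be essentially complete within seconds, so a wait of one minute or several will give the same result.

The expected pattern would also be hard to produce through timing. With triplicates in random order, variable waits would add scatter, and would not lower one vitamin by the same proportion in the pasteurised half of all six lots. Reaching equilibrium does not mean complete recovery, since these vitamins, especially thiamine, favour the aqueous phase, but the extracted matrix-matched calibrants undergo the same partitioning and account for it.

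Concentrations will therefore be read from those calibrants, with the blanks confirming that the reagents contribute no peaks. Triplicates will be averaged, and an after-to-before ratio calculated for each vitamin in each lot. The mean ratio and its confidence interval will be reported using the six lots as the independent observations.

If the results are as described, the justified conclusion is that this pasteurisation process lowers the juice's thiamine by about a quarter, leaving roughly 75%, while nicotinamide and pyridoxine are retained to within about 5%. That ordering makes chemical sense, as thiamine is the most heat-sensitive of the three. The decrease will be reported as a real processing loss for this juice under the time and temperature used.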